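Surely an approximation applied to both sides of a comparison cancels out. So a simulator might think when reducing magnesium and calcium charges by one factor. However, calcium can then bind too feebly, probably because it really keeps more charge near oxygen, and magnesium wins undeservedly.

Nor does identical housing cancel out of fly lifespans. A week between changes of sealed wells harms some strains more than others, probably through condensed droplets, and mimics inherited differences in ageing. Each method interacts with the things it compares.

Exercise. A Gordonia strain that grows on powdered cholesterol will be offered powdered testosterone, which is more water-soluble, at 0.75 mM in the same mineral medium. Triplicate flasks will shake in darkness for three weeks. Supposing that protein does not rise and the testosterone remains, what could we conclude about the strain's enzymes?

Solution. A procedure proven for one substrate is being extended unchanged to another. Wherever two candidates have different working conditions, a test built around the first can understate the second. Powder delivery is the counterpart of the charge factor or housing schedule, and testosterone may be the disadvantaged ion or fly. We might declare enzymes missing when they are present.

Nothing about their absence follows yet. A strain that uses cholesterol unaided can still require a carrier for testosterone, despite its greater solubility. These unexplained requirements belong to the individual pair, and carriers do not reliably substitute for each other. Run testosterone without carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, at tolerated levels. Give each its own steroid-free and uninoculated controls, and score growth as undetected only if none gives reproducible net growth with removal.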